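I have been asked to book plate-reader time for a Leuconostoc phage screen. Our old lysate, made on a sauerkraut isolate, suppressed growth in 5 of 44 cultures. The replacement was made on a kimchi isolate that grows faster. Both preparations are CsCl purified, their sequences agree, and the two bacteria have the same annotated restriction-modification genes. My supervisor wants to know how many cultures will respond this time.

I nearly answered five, but that count belongs to the phage together with its last host. Changing producers can shift spot-test ranges severalfold, and growth suppression should face the same barriers. The suspected cause, DNA methylation, survives CsCl, escapes ordinary sequencing and cannot be read from gene lists, so our checks don't reassure me.

I'll allow for anything from almost none to about thirty, a loose guess for liquid culture. Then I'll run both lysates against all 44 at equal titre in triplicate, checking differences by dilution plating.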